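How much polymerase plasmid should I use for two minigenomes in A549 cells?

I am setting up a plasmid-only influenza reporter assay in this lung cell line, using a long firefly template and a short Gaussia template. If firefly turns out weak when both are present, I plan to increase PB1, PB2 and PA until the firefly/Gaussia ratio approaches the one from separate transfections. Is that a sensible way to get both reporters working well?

Include a condition that raises NP along with the polymerase, and choose by raw firefly signal. In HEK 293T cells with reporters carrying WSN NP untranslated regions, adding polymerase alone brings the normalised ratio closer to balance while raw expression drops, firefly most of all. Raising all four support plasmids increases firefly. Whether A549 cells behave alike is unsettled, so assume that a better ratio there could hide a weaker assay.

You can decide on one plate. Set up your baseline mix, the same mix with extra PB1, PB2 and PA, and a third with extra PB1, PB2, PA and NP. Bring them to equal total DNA with pUC18. Under each condition, transfect firefly alone, Gaussia alone and both together, in four replicate wells, and read at 24 hours.

Divide the co-transfection ratio by the single-transfection ratio, then compare all four raw signals with baseline. A higher ratio counts as rescue only if co-transfected firefly rises too. Polymerase plus NP is the likeliest winner, and the mix to keep is whichever gives the most firefly light in the two-reporter wells.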